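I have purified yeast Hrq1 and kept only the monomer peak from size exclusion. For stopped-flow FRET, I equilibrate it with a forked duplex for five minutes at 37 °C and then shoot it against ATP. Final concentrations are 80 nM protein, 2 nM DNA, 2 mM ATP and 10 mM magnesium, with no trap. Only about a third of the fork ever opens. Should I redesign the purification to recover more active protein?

Try swapping the mixing order before changing the purification. Incubate Hrq1 with ATP and magnesium for five minutes at 37 °C, then start with the fork. Run your current order alongside it at identical final concentrations, and compare the fitted total amplitudes and rates.

Letting Hrq1 meet DNA first can cost about half the yield, making good protein look inactive. Collecting monomers does not protect you, because they also benefit from ATP preincubation, for reasons still unsettled. If both orders give the same plateau, then pursue inactivation, reannealing and ATP depletion.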